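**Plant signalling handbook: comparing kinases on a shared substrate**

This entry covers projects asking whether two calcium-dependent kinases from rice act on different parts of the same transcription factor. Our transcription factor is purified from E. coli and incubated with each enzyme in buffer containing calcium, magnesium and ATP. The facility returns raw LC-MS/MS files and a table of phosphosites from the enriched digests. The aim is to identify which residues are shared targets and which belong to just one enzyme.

1. **Include a third condition containing substrate and ATP without kinase.** Use the same substrate batch throughout. Bacterial preparations can yield phosphosites on their own. Simply overlapping two lists makes background look like a shared target when it is detected twice, and like a specific target when it is detected once.

2. **Prepare at least three reactions per condition.** Background is intermittent. A site with detection probability p is missed by n independent controls with probability (1 − p)^n, so even three miss it about 30% of the time when p is 1/3.

3. **Process all tubes alike.** Add equal β-casein before digestion, and match the enrichment, acquisition and search settings. Inject controls first and separate conditions with blanks to limit carryover.

4. **Count detections by site.** Combine all peptides covering each residue, since one site can occur in several digestion products.

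5. **Extract peak areas from every run.** Include runs without an identification, where the peptide may still be present. Normalise to the spike and judge each kinase-to-control ratio against replicate scatter.

6. **Classify sites separately for each kinase.** Accept those reproducibly present with kinase and absent from controls. Treat apparent increases as possible targets until quantification confirms them. Leave unchanged sites unattributed. Only then compare the enzymes, showing control results beside every site.

7. **Verify important differences.** Compare radiolabelled ATP incorporation into wild-type and alanine-mutant substrate, which counts only new phosphate. Include substrate-only and kinase-only reactions. An inactive kinase preparation tests for contaminating activity, while omitting ATP shows whether background predates the incubation.

8. **Limit the conclusions.** Test poorly covered regions independently, because real targets can be missed. Preferences require occupancy measurements, and claims about rice plants require cellular evidence.

Background is not reported consistently between laboratories, so measure it for each new batch. If replicated controls show no signal, assign reproducible sites directly to the relevant kinase preparation.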